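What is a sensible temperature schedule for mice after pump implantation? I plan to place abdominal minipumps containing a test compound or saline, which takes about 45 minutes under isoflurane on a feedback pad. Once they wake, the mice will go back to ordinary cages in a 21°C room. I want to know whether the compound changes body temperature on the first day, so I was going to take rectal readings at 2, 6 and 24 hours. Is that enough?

No. Start measuring at waking, and give the mice a warm zone.

Rats kept warm during isoflurane surgery can still cool by 2–3°C within about an hour of waking in unwarmed cages at about 21°C, even with vehicle alone. Lingering impairment of temperature regulation is the likely reason, though surgery or injection may contribute. The dip is known in adult male spontaneously hypertensive rats after abdominal surgery, so for your mice it is a risk whose depth and timing need checking. Your pad protects them only while they lie on it, and a first reading at two hours could miss their lowest point.

1. Record each mouse's normal temperature beforehand, and use the feedback pad during surgery as planned.
2. At waking, house each mouse alone in a cage placed half over a 37°C heat mat for six hours. The other half lets it move off the heat. Allow for the extra cages and mat space.
3. Record the air temperature beside the cages.
4. Try the setup on four to six mice, measuring core temperature at waking and at 20, 45, 60, 90 and 120 minutes.
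5. If any fall below about 36°C, adjust the warming and repeat. Above about 38.5°C, reduce the heat and look for fever. These limits are for rats, so read them alongside your own baselines.
6. Measure from waking in the main experiment too. A suitably small implanted logger reading every five minutes for 24 hours is one option, although it requires implant surgery.
7. Inspect absolute temperatures as well as group differences. Matching curves argue against a large compound effect, but both groups could be cold.

Recheck whenever the drug, strain or room changes. Keep the half-warmed cages unless your own readings over the first two hours show that the mice hold their normal temperature without help.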